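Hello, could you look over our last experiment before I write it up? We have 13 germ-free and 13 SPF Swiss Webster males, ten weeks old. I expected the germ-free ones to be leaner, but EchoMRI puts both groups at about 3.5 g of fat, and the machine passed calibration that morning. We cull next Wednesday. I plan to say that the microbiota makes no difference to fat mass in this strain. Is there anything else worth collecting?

Please collect the fat pads and make them your primary result. The scanner seems to mistake a variable portion of the swollen germ-free caecum for fat, sometimes approaching half the reading, so your mice may be leaner after all. Calibration cannot catch this, and deducting caecal weight from body weight leaves the reading wrong. Avoid rescanning without the caecum too, as that can increase your SPF values.

On Wednesday, do the following:

1. Weigh each mouse yourself, then remove and weigh its full caecum out of your colleague's sight.
2. Have that colleague, blind to group, weigh interscapular brown, inguinal and visceral fat, always following the same boundaries.
3. Compare each depot in grams, adjusting with depot mass = intercept + group effect + slope × lean mass. Your live lean readings are usable here.
4. Graph scanned fat against the depot total. Higher or noisier germ-free readings would suggest interference, which is worth checking because the evidence comes from a single laboratory.

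Call the pads an index of adiposity, and drop any claim of equal fat based on scans alone.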